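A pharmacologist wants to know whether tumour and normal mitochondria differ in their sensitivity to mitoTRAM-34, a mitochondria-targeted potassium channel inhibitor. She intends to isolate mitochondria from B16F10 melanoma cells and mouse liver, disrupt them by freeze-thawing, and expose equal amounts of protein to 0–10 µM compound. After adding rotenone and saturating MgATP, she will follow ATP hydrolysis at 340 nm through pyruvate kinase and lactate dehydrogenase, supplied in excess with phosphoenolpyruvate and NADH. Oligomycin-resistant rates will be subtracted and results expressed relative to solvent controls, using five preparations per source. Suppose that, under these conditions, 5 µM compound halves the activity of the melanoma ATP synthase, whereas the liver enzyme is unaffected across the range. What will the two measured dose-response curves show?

The melanoma curve will fall from 100% of the solvent control to about 50% at 5 µM, and will probably be lower still at 10 µM, although its exact shape cannot be predicted from one point. The liver curve will stay near 100% across the whole range.

The assay reports ATP hydrolysis directly in proportion to its rate. For each ADP released, pyruvate kinase makes one pyruvate, and lactate dehydrogenase reduces it at the cost of one NADH, lowering the absorbance at 340 nm. Freeze-thawing gives the substrates access to the enzyme and prevents a proton gradient from building up. Rotenone stops complex I from consuming NADH, and subtracting the oligomycin-resistant rate removes other ATPases and background oxidation. What remains is ATP synthase running in reverse.

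Could the compound lower the signal by inhibiting pyruvate kinase or lactate dehydrogenase? These enzymes are supplied in excess, so even a substantial loss of their activity would leave ATP hydrolysis as the limiting step. With a roughly tenfold excess, for example, halving their activity would lengthen the initial lag but barely alter the steady rate. The compound would have to remove most of their capacity at a few micromolar, and nothing here suggests that it does. The same coupling mixture also serves both preparations, so inhibition that severe would tend to pull down the liver curve as well. A flat liver curve, at comparable rates, is itself evidence that the coupling system is keeping up.

Finally, expressing each rate relative to its own solvent control removes differences in the amount of ATP synthase per milligram of protein. The gap between the curves will therefore reflect the greater sensitivity of the melanoma enzyme under these conditions.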